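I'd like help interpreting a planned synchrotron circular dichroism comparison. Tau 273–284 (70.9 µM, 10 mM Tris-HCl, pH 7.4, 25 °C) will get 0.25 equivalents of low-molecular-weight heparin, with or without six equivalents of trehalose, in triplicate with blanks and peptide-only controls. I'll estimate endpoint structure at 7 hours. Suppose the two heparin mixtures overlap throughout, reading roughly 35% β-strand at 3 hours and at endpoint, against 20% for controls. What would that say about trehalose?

I start with the peptide, roughly 0.1 mg/mL, receiving about 18 µM heparin and 425 µM trehalose. Once mixed, it can stay free, bind heparin, assemble, or stick to the vessel. Trehalose is nonreducing, so I don't expect it to convert any peptide into sugar adducts. It is also far below the concentrations, typically hundreds of millimolar, at which it acts as an osmolyte, so no effect would be unsurprising.

Next the peptide must reach the beam and stay there. Large assemblies could settle or scatter light, leaving me reading mostly the soluble remainder. Could that hide a trehalose effect? The two mixtures would have to lose different amounts while retaining the same spectral shape and amplitude at every time. That is an unlikely coincidence, and the steady signal from 3 to 7 hours argues against continuing loss. The absorbance recorded alongside the CD would reveal substantial depletion.

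Then the spectrum becomes a percentage. Heparin contributes some far-UV signal, while this little trehalose contributes almost none over the useful range. Matched blanks remove most of both, and any remaining heparin contribution is shared by the two mixtures. Fitting a short peptide against protein reference spectra makes 35% approximate, but cannot explain why the spectra themselves overlap. What gets left behind here is assembly size and shape, since oligomers and fibrils can have similar β content.

Finally, I wonder whether a plateau at 7 hours could conceal a delay. It could if that were the only reading, but the curves overlap throughout. Only a difference finished before the first scan or between scans would escape.

I would conclude that six equivalents of trehalose has no detectable effect on the heparin-induced rise from about 20% to 35% β-strand, either in its observed time course or its final extent. That leaves higher trehalose concentrations and aggregate morphology untested.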